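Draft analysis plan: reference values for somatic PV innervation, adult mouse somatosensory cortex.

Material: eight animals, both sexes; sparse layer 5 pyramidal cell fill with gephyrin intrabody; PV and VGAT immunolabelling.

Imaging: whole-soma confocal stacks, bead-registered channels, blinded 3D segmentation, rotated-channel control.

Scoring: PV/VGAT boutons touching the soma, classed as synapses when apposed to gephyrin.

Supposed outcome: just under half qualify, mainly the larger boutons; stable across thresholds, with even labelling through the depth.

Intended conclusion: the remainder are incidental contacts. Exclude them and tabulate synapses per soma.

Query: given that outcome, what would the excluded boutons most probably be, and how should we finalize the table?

Could the missing gephyrin be an imaging failure? Bead registration makes channel offset unlikely. Even labelling argues against poor penetration, and threshold stability argues against an arbitrary cutoff. The rotated channel addresses chance overlap. But these checks mostly support the positive calls. They cannot show that a negative bouton lacks a synapse.

What does the scoring rule need, then? It needs every inhibitory synapse to hold detectable gephyrin. That works well for glycinergic synapses in the spinal cord, where receptor clustering depends heavily on it. Does it hold for cortical basket synapses? I am much less sure. They are rich in alpha1-containing GABA-A receptors, some of which can cluster without gephyrin. Perisomatic synapses also have other organizers, including the dystrophin complex. And an intrabody can only reveal a scaffold large enough to stand out from background.

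Is it plausible that over half these boutons are just passing by? I think not. PV basket axons specifically target pyramidal somata, and their vesicle-filled boutons on that membrane usually form synapses. Confocal blur will add some boutons belonging to neighbouring cells, but probably not a majority.

Does the size bias rescue the conclusion? No. Smaller boutons tend to have smaller synapses, which are the easiest to miss. I would expect this pattern even if nearly all were synaptic.

So the excluded boutons are most probably real PV synapses with little or no detectable gephyrin, although findings on how often such synapses occur vary between labs. I am fairly confident of that for most of them, though these data cannot fix the fraction. Dropping them risks halving the reference value.

I would tabulate all somatic PV/VGAT appositions per soma, with gephyrin-positive and gephyrin-undetected counts alongside, summarized by animal. Call the positive count a lower bound and remove the word incidental. Before labelling any column as total synapses, check a subset of negative boutons by correlative electron microscopy.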